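One extra glycine can silence a bacterial enzyme, I read today, and nobody knows why. Lengthening a repeat by three bases keeps the gene in frame, so the usual scoring rule calls it active even when its product is undetectable.

I also read about editing essential bacterial genes in pools. Damaged variants linger after recovery, probably living on spare enzyme capacity, and so get scored as tolerated until further growth eliminates them. In both cases, the thing scored can persist without the thing wanted.

Now for my own job.

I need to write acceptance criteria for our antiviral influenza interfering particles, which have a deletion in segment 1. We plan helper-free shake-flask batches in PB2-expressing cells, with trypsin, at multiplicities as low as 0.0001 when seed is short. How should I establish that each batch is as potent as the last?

Any criterion that an inactive particle can meet will pass too many batches. A plaque would be my equivalent of an open reading frame or a lingering variant, and I could approve poor material on it. Further growth, which cleans up the edited pools, would be no cure here, because nothing removes my failures.

With PB2 provided, the interfering segment is expendable, so plaque and hemagglutination titers can stay normal without it. Very low multiplicity can yield much less interfering RNA and over tenfold less suppression, probably because segment-free particles propagate.

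I will begin at 0.01 and require replicate junction RT-qPCR, divided by the mean of segments 5 and 8. Acceptance will rest on matching a reference batch's suppression of plaque output in non-complementing cells challenged at 0.01.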